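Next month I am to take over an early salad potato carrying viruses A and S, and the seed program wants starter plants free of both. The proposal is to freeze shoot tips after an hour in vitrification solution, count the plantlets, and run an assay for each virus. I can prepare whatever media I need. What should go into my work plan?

Each plantlet will grow from cells that survive freezing, and any virus persisting in them can pass into the new shoot. Ordinary freezing sometimes removes virus A, but I should expect S to remain. Neither strong regrowth nor a negative result for A will show that I have finished, and shortening the soak will not help.

My plan therefore needs a pretreatment. Four weeks on 100 mg/L ribavirin, followed by 60 minutes in PVS2 and freezing, leaves most regenerants clean. Only about 10–30% of tips will regrow, so I must cut plenty. My fallback is two weeks of 40°C days lasting 16 hours, with 28°C nights, before freezing.

With neither available, I would compare 60 and 135 minutes on many tips. The longer soak loses at least 95%, and its occasional success rests on very few plants.

Since I can make the medium, I will use ribavirin. I will release only plants negative for both viruses by RT-qPCR at three months and again after three months in the greenhouse.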